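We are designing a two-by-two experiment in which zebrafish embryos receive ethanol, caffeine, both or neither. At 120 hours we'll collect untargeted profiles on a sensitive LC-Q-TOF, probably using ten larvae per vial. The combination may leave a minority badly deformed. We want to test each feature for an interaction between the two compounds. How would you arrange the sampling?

A quick analysis of those vials could report an interaction throughout the group when only a few deformed larvae carry it. Severely abnormal individuals have distinct metabolic profiles, and once they are ground up with the others, you cannot separate their contribution. A lone larva can also provide about as many features after filtering as ten.

Laboratories get different results on coverage, so test yours using one clutch. Run around five individuals and five ten-larva pools, each type with blanks, dilutions and repeated injections. Judge them on the features retained, their precision and the metabolites you care about.

For the main experiment, split each clutch across all four treatments, with one embryo per well. Score shape, hatching and survival. Fit the interaction, and color a principal component plot by severity to see who drives it.

If individuals perform acceptably in the pilot, freeze 8–12 scored survivors separately per treatment, covering normal and deformed animals. If they drop needed metabolites or are too noisy, use the fewest larvae per vial that work, sorted by phenotype.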